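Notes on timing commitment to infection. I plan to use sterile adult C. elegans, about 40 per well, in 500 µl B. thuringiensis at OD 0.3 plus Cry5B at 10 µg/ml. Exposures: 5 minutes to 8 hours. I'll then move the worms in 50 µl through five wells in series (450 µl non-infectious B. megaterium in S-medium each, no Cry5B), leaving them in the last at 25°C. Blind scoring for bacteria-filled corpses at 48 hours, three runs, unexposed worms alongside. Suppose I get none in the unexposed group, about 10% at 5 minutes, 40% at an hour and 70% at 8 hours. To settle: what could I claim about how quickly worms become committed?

Let's ask what the exposed worms take into the final well that the unexposed worms do not. One thing is the original liquid, so our blank cannot cancel any infection caused by carryover. Five tenfold steps give a 100,000-fold dilution, leaving about 0.1 ng/ml Cry5B and, very roughly, a hundred or so free B. thuringiensis cells among abundant B. megaterium. Those cells might multiply, but vegetative growth would not restore the added toxin, and the remaining dose is far too low to be a plausible cause. Liquid carryover is also about the same at every exposure time, so it cannot explain a rise from 10% to 70%.

Next, we should check when exposure really ends. The first wash still contains 1 µg/ml toxin and a tenth of the bacteria. A few minutes spent there would hardly matter against an hour, but could add appreciably to five minutes. We should keep that transfer quick and record its duration. Worms dipped in the mixture and washed immediately would show how much handling contributes to the earliest point.

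Finally, the worms carry bacteria and toxin in their guts, which washing will not remove. That is part of what we mean by commitment, since removing the outside supply no longer saves them. It does mean we cannot say that invasion or irreversible damage has already occurred at transfer.

We can therefore claim that, at these doses, about five minutes of exposure plus washing time commits a small minority to lethal infection, an hour commits about 40%, and eight hours commits about 70%, as scored at 48 hours. More than half of the eight-hour effect is thus secured within the first hour. Commitment begins within minutes and accumulates over hours, although we have not shown that 70% is a plateau or timed the infection itself.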